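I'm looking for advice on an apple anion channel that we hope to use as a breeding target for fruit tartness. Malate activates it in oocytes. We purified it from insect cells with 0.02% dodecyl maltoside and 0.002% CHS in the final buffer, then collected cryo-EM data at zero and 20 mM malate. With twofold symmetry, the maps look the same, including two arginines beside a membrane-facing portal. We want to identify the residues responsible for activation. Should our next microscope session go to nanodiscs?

Spend that session on protein purified without cholesteryl hemisuccinate (CHS), with and without malate. The portal could admit the sterol and let its succinate bind those arginines in place of malate, apparently trapping lipid-plugged states. Your large ligand excess offers no assurance, because CHS gathers in the micelle around the protein.

Begin with the maps you have. Look for a sterol-shaped density with its head near the arginines, even if you can see malate somewhere else.

Put your main effort into the new preparation. Drop CHS from the extraction buffer and every later buffer, keeping the remaining conditions fixed. Extraction in dodecyl maltoside followed by exchange into lauryl maltose neopentyl glycol (LMNG) is one workable route. Split the batch between zero and 20 mM malate, so you can tell the ligand's effect from that of losing CHS.

Release the twofold symmetry, which blurs asymmetric lipids, and classify on the pore and portals. Treat all four datasets with equal care. Unplugged particles may be a minority with a backbone RMSD of only about 1 Å from the rest, so judge pore contents and side chains. Compare at similar resolution, too.

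For any remaining tails, a length of 16–18 carbons points to phospholipid, while LMNG tails have roughly ten. Extract the lipids for tandem mass spectrometry, remembering that it cannot place them in the map.

Next, profile each pore with and without its modeled lipids. A bottleneck that disappears on deleting lipid is a plug. Bare chloride requires a radius near 1.8 Å, and malate is larger.

Before nominating breeding targets, mutate the proposed contacts and record by patch clamp. Simulate permeation under voltage as well, since a wide pore may still be nonconducting.

The case for competition is indirect and comes from one channel, and lipid gating in living membranes is unproven. At present, say only that no ligand-dependent change was detected in CHS. If omitting it changes nothing, proceed to nanodiscs and then voltage.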